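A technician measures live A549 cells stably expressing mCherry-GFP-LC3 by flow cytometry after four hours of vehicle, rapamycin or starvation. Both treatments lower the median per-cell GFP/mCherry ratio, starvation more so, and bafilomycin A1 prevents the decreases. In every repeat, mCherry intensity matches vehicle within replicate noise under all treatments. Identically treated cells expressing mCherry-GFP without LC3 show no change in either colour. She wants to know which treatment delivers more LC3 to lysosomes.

**When can this ratio conceal flux?**

It does so when mCherry is degraded while GFP is quenched, because division cancels their shared decline. Labs differ in whether they see this, so always inspect mCherry itself.

**Is that happening here?**

No. Her mCherry signal is unchanged under every treatment, making it a valid reference.

**How should she proceed?**

She should divide GFP by mCherry in each cell, which reduces expression noise, and compare well medians with vehicle as usual. Starvation's lower ratio indicates greater lysosomal delivery.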